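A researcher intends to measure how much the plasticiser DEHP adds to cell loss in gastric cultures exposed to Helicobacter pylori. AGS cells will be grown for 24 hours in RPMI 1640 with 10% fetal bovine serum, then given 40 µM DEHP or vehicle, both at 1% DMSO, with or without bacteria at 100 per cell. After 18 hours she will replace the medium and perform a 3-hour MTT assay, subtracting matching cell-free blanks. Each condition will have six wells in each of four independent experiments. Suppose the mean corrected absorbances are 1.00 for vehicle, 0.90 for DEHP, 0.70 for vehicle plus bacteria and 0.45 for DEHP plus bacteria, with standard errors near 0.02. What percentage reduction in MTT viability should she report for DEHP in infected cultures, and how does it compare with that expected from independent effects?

She should report that DEHP reduces MTT viability in infected cultures by about 36%, compared with the 10% expected from independent effects.

The appropriate comparison is with infected vehicle wells: 1 − 0.45/0.70 = 0.36, with a standard error of roughly 3 percentage points. DEHP alone leaves 90% of the signal and bacteria alone leave 70%, so independent action predicts 0.90 × 0.70 = 0.63. The observed 0.45 is 0.18 lower, roughly five times the uncertainty in that difference. Relative to uninfected vehicle, the combined loss is 55% against an expected 37%.

Although 1% DMSO can mildly affect cells or bacteria, it is present at the same concentration in all four conditions. Its effects on baseline viability and bacterial toxicity are already included in the 1.00 and 0.70 controls, so it does not account for the extra loss with DEHP.

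Under these conditions, DEHP and H. pylori together reduce MTT viability substantially more than their independent effects predict.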